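Driving a process harder can leave me with less of what I wanted. That connects today's two readings.

In bacterial mating, donors pass gene-editing DNA to recipients. Extra donors ought to mean more edits, but repeated mating can kill recipients, so yield can drop. A gene that limits further mating protects them.

In gold-assisted etching of ultrathin silicon, plentiful peroxide produces slits where round pores were intended. The underlying oxide probably stops the particles descending while the oxidant keeps them cutting sideways. About tenfold less peroxide restores roundness.

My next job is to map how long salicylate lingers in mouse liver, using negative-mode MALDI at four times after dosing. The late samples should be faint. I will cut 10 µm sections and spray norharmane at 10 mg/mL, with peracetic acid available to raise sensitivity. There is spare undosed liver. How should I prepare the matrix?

Faint samples tempt me to be generous with a helper, which is how both those processes overshoot. My oxidant corresponds to the donors or the peroxide, although the mechanisms differ. Too much would erase late signals and make clearance look complete too soon. I have nothing like the protective gene, so I must get the dose right.

The window is known to be narrow: little happens at 1 mM, signal improves near 5, and 10 is worse than plain matrix. Crystal size and uniformity probably contribute. Since a wide series could skip the benefit, I'll spray 0, 2, 3.5, 5 and 7 mM over dried droplets of 1 mM salicylate on undosed liver, in triplicate. I'll compare m/z 137.02, examine the tissue under polarised light, and take a clear gain with fine, even crystals, settling ties downward.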